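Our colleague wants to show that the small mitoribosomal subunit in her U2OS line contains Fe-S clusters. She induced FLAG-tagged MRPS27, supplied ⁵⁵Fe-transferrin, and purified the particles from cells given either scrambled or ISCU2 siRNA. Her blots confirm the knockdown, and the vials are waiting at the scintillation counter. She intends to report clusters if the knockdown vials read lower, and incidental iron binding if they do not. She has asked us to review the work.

Her second conclusion would be unsafe, because counts may well rise even with real clusters. Without ISCU2, cells act starved of iron and load their mitochondria with it, probably forming aggregates that follow the resin. If the true signal is three times background, tripling the background hides its complete loss. Subtracting a knockdown-matched control is not a validated repair.

She should deplete the ligating proteins instead, which can remove the signal without altering cellular iron. The siRNAs must cover every cluster, including that of any co-purifying large subunit. She can transfect on days zero and three, label from day three, induce the bait on day four, and harvest on day six. An unrelated FLAG-tagged mitochondrial protein supplies the background.

Provided lysate ⁵⁵Fe per milligram is similar across conditions, she should compare resin counts divided by input protein. Specific binding will fall toward background. Blots for bait and partners will show whether assembly also suffered.

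The evidence for this artifact is thin and other labs' results are mixed. She can check it by counting lysates and control resin under ISCU2 knockdown.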